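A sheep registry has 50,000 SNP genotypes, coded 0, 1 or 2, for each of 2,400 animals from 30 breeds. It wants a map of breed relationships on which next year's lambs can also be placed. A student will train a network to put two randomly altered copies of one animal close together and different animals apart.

**How should the copies be altered?**

Mainly flip alleles. Each copy gets a per-marker probability drawn uniformly from 0 to 0.99. Selected homozygotes become 1, and selected heterozygotes become 0 or 2 with equal chance. Any masking comes afterward.

**Why not just mask markers?**

Expect roughly fourfold more breed misclassification in new animals, even with heavier masking. Possibly the untouched markers let the network recognize individuals without learning ancestry.

**Is that gap guaranteed?**

No, the evidence is narrow. Train both ways and classify held-out sheep by their three nearest training neighbors.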